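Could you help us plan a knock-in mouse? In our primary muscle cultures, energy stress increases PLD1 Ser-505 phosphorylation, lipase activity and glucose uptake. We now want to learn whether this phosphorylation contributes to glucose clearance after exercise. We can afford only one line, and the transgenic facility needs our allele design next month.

Design the allele as S505Q. Glutamine prevents phosphorylation while keeping resting lipase activity, whereas the customary alanine reportedly eliminates it. With S505A mice, you could blame poor glucose clearance on missing phosphorylation when PLD1 was simply inactive.

Support for this choice is slim, so test it before ordering. Express mutant and wild type equally in unstressed cultures, subtract empty-vector activity from each, and divide the mutant value by the wild-type value. Proceed if the ratio is near one. Should you target an uncharacterized serine later, make both replacements and let that ratio decide, whichever looks more like serine.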